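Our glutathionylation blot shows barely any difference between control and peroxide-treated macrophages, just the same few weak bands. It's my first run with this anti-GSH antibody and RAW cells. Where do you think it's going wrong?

Most likely the antibody is missing the signal, since anti-GSH blots are insensitive and peroxide is a weak stimulus in RAW cells. Run a positive control of 1 mM diamide for 10 minutes, plus a DTT-treated aliquot. Bands that survive DTT are nonspecific.

1. If diamide works, the peroxide is probably being cleared. Try 0.5 to 1 mM for 5 to 15 minutes in HBSS.
2. If diamide fails, you may be losing the modification. Put 50 mM fresh NEM in the wash and lysis buffers, and keep all reducing agents out of the test samples.
3. If it's still weak, load 40 to 50 µg and incubate the primary overnight.

Failing that, switch to BioGEE labelling or a glutaredoxin-based biotin switch, which are usually more sensitive.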